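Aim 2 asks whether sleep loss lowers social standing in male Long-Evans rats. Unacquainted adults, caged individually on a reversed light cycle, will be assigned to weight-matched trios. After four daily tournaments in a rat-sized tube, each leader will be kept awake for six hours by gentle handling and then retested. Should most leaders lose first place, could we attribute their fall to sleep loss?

The design treats standing as already formed, although the subjects will know each other only from the test. Wherever individuals have no shared history, a few brief contests may yield an order that goes on changing unprompted. Whoever is picked at the top of that order can only stay put or fall.

This can happen in singly housed male mice, whose tube ranks may still be crossing after a week, probably because the tube offers little chance to contest territory. Laboratories differ on this, and rats need their own validation. But if your trios behave similarly, many leaders would be displaced after a normal sleep, and you would credit the treatment with ordinary turnover.

Please don't assume that four days of tube meetings will establish rank. I suggest piloting the procedure after which mice can form stable hierarchies: each pair meets in both home cages, for 30 to 60 minutes each time, giving six encounters per trio. Time fleeing, avoidance, curling up and upright fending, and test whether the relatively more defensive rat ranks lower. In matched mice that measure is informative, while attacks and weight are not. Follow with at least seven days of tournaments, two round robins a day, and confirm that winners repeat more often than chance allows. Deprive a leader of sleep only after four consecutive round robins with unchanged ranks.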